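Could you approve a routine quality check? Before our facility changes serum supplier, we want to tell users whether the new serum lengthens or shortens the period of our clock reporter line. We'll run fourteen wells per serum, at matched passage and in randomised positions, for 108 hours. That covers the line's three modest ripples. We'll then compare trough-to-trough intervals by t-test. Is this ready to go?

Your only measure of uncertainty is disagreement among wells that are all read in the same way. An error common to them produces no disagreement, so it can pass as a precise finding. Vaccine testing has a comparable trap: whole cohorts of rabbits can differ in antibody potency after an identical vaccine, for unknown reasons, and variation within one cohort gives no warning.

Your groups are concurrent, but every well still depends on three indistinct troughs. If the new serum delays the last by two hours, you will report an extra hour of period, whether or not the clock has slowed. The bias could equally run the other way, and users would adjust their schedules for nothing.

With rhythms this weak, different estimators can return significant effects in opposite directions, probably because the waveform shifts between cycles. So keep the bench plan and amend the analysis. Detrend with a centred 24-hour moving average, smooth over three hours, and use hours 24 to 96. Obtain separate periods from troughs, peaks, rising crossings, falling crossings and a damped cosine fit. Compare the sera on each, using 10,000 permutations and Bonferroni correction. Announce a direction if the five agree. If significant results contradict each other, tell users that the effect on period is unresolved.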